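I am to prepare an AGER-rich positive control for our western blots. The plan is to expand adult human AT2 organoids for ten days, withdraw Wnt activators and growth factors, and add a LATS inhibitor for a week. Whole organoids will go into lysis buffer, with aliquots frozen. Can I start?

Two strong stimuli together make me pause, since useful output can fall under excessive drive. Two strong DNA nicks can expand a yeast gene array less than a strong and a weaker one.

The corresponding penalty here is unhealthy organoids that yield few intact cells, so for live recovery I would add the inhibitor to complete expansion medium. But that penalty concerns survival and handling. Marker induction remains strong, and abundant marker in lysed organoids is an established use for withdrawal.

That is exactly my goal, so the plan stands. I'll switch media on day ten, feed every two to three days, lyse after the week and freeze the aliquots.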